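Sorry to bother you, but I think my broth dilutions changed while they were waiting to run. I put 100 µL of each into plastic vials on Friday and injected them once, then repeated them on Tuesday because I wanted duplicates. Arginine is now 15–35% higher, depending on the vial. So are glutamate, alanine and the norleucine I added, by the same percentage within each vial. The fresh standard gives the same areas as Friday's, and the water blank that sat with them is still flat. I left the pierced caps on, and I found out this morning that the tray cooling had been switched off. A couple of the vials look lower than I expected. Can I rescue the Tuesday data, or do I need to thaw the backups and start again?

Yes, you can very probably rescue the Tuesday data. This looks like evaporation through the pierced caps in a warm tray, which concentrates everything in a vial by the same factor. Losing just 13 to 26 µL from 100 µL would give your increases, and it fits the low levels you noticed. The unchanged standard shows that the detector is steady, and the flat blank argues against contamination.

Because the norleucine was already in the vials, it corrects for the loss. For each vial, divide the Tuesday analyte area by the Tuesday norleucine area and compare that with Friday's ratio. Equivalently, multiply each Tuesday result by Friday's norleucine area divided by Tuesday's. If norleucine rose 25%, for example, you divide that vial's results by 1.25. Check first whether your software already applies an internal standard correction, so you don't do it twice.

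If the corrected values match Friday's within your normal precision, typically about 5%, and the larger peaks are still within the calibration range, keep them. Check every amino acid you plan to report, since four warm days can degrade glutamine or let microbes consume particular compounds, and norleucine cannot correct for that. For any that disagree, use Friday's value, provided that run's controls passed.

You only need the backups if you require a second value for something that fails those checks, if your procedure forbids the extended hold, or if you need independent preparations. Two injections from one vial are repeat injections and say nothing about dilution error. Note the cooling lapse and the correction in your records either way.

Next time, run the duplicates in the same sequence, or fill a second vial and keep it unpierced and cold. Replace pierced caps on anything you keep, use a larger fill if you can, and check that the cooling is on. Adding the norleucine was a good decision, and it has probably saved you the repeat.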